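Hippuric acid, a plasma metabolite that depends partly on gut bacteria, falls in rats even when vancomycin is injected into the abdomen. That surprised me in today's reading, since injection is supposed to be the gut-sparing control for oral dosing. Some drug possibly arrives through bile. Subtracting that arm can understate the microbial contribution.

Worm researchers have similar trouble with L-glucose, the unmetabolised mirror image of ordinary glucose. Intended to control for osmotic effects, it can reproduce the glucose response where equally concentrated sorbitol doesn't. In each case the comparator does some of the treatment's work, and that share vanishes in the subtraction.

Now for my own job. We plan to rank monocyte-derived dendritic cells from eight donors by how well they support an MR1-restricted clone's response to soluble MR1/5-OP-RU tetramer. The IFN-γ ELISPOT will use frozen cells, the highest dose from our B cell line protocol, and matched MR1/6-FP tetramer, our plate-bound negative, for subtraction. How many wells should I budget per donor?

Before counting wells, I notice that I'm also subtracting a treated group whose inactivity I've borrowed from another setting. The 6-FP wells are my injected rats, or my L-glucose plates. If they respond, I'll underestimate presentation, and if they respond unequally between donors, I could scramble the ranking. Extra replicates would only make the wrong numbers more precise.

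MR1/6-FP can activate a clone at high concentrations once dendritic cells are present, despite doing nothing when plate-bound. The cause is unknown, and with evidence from a single clone I can't predict where an upturn would start. For each donor I'll run both tetramers at matched doses from 0.01 pM to our intended maximum, plus both cell types without reagent as background. Eight doses in triplicate makes 51 wells. I'll plot 6-FP separately and rank donors at a clear, unsaturated 5-OP-RU dose, probably near 0.2–1 pM, where everyone's control sits at background.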